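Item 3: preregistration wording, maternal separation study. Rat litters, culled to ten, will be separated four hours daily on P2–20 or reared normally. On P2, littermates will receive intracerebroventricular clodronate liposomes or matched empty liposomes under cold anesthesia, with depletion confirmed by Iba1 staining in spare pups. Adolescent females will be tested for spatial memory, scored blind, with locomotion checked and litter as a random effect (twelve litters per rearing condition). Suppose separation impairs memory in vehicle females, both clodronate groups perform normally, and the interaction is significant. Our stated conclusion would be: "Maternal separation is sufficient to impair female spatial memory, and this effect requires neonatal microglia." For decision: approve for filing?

Liposomes injected on P2 first enter the cerebrospinal fluid. From there they meet macrophages in the ventricles, choroid plexus, meninges and perivascular spaces, as well as whichever microglia they can reach, and some may drain to the periphery. Clodronate can kill any phagocyte that ingests enough of them. Reduced Iba1 staining in spare pups would confirm microglial loss, but would not show that the loss was exclusive. If separation acted through meningeal macrophages, the predicted results could look exactly the same.

The empty liposomes travel the same route and are taken up by the same cells, which survive. Those cells have then encountered a lipid load, a needle wound and cold anesthesia just as separation begins. Normally reared vehicle pups control for the effect of that procedure alone, but every separated animal has also undergone it. There is thus a risk that the injection primes phagocytes and separation impairs memory only on that background. Clodronate would abolish such a combined effect too, so the interaction cannot establish that separation suffices in an untouched pup.

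Further downstream, the inference is sound. Normal performance in both clodronate groups argues against general toxicity or a floor concealing the deficit. Locomotor checks address a motor explanation, blind scoring addresses observer bias, and twelve litters per condition with litter modeled avoid treating siblings as independent. Microglial repopulation before adolescence is compatible with a claim about the neonatal period.

The experiment therefore supports a causal effect of separation in injected females and its prevention by clodronate. Establishing sufficiency and microglial specificity would take uninjected groups and a more selective depletion, whereas matching the sentence to the present design costs nothing.

Approve for filing once the conclusion reads: "Maternal separation impairs spatial memory in females given neonatal control liposome injections, and this effect is prevented by neonatal depletion of clodronate-sensitive phagocytes, including microglia."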